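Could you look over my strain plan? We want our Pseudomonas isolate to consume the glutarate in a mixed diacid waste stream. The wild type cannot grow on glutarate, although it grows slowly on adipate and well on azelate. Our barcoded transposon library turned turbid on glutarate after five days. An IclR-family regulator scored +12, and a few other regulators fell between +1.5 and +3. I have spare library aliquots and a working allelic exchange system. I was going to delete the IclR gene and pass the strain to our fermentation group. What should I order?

Order primers for the IclR deletion, but plan on three strains: that deletion, a second repressor deletion, and the double.

Fitness is roughly log2(final abundance/initial abundance), with the typical gene set to zero. Your typical mutant did not grow, so even a feeble grower could reach +12 in five days. Another repressor may still be restricting part of its pathway. With one insertion per cell, your screen never tested removing both.

1. Run the library on glutarate, adipate, azelate and a glucose control.
2. List every regulator with fitness above 1 and a t-score above 4 on glutarate, however far behind the leader it falls.
3. Favor those that score strongly on another diacid but not on glucose.
4. Examine their neighboring operons and the targets of their homologs. An enriched regulator beside catabolic genes depleted in the same condition probably represses them. Seek a partner whose targets complement those of IclR, such as activation paired with oxidation.
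5. Trace the pathway from the adipate and azelate data, because a dominant mutant can mute other scores on glutarate.
6. Build both in-frame singles and the double in the first round, leaving unsupported hits for later. This step matters most. The partner deletion may do nothing alone and still be necessary, so do not wait for either single to work.
7. Run replicated growth curves of all three and the wild type on each diacid. Compare lag, rate and final density, and watch for lost performance on adipate or azelate.
8. Measure the depletion of each acid in your waste stream. Keep the sole-carbon tests, since one acid may induce the enzymes for another.

This only works if the pathway is present but repressed. The evidence for such pairs is thin, enough to justify two extra strains but no promises. If a single matches the double, hand over the single.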